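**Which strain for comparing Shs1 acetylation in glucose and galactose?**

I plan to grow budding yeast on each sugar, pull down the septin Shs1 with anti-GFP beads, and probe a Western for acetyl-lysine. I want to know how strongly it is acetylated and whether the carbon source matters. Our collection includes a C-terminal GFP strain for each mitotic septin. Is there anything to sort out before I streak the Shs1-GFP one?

**Best answer:** Streak the Cdc11-GFP strain instead. Shs1 with GFP on its C terminus gives a much weaker acetyl-lysine signal than untagged Shs1, so you could mistake real acetylation for background on both sugars. Even a small triple-HA tag weakens it.

Cdc11 is a stable partner of Shs1, so your anti-GFP beads will bring down the untagged protein with it. Separate the complex on a 7.5% gel, and identify Shs1 by its absence from a parallel pulldown from *shs1Δ* cells. For each sugar, divide that native band's blot signal by its silver-stained amount, and compare the two ratios.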